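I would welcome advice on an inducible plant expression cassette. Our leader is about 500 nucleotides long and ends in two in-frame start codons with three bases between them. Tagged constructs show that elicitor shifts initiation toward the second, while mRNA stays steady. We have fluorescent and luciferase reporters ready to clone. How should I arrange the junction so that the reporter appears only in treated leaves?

Combine a strong context at the first start with a 15-nucleotide spacer and a frameshift. The frameshift makes the first start a decoy, but ribosomes that miss it still reach your reporter. Context or spacing alone may leave background, so use both from the outset. Elicited bypass can persist despite a stronger decoy and without the native coding region.

1. Retain the entire leader, since short fragments may not switch.
2. Make the bases just before the first start adenine-rich, with a purine at −3.
3. Add five histidine codons and one extra base to your three intervening bases, giving 19. Begin the reporter at the second start.
4. Exclude new start codons and any decoy-frame stop before the reporter, which could permit reinitiation.
5. Test mock and elicited leaves alongside frameshift-only, context-only and spacer-only versions, with in-frame positive controls. Use luciferase as well as imaging, and measure mRNA.

This recipe rests on largely qualitative evidence from a single leader. If yours leaks or responds weakly, change the spacer three bases at a time and adjust the context.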